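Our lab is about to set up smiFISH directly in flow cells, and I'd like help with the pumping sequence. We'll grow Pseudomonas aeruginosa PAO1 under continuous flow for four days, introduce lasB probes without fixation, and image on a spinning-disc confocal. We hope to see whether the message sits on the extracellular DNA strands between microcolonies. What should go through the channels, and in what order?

The usual sequence starts with buffer and probes, but that risks blank strands. In mature static PAO1 biofilms, lasB probes label DNA fibres only after partial digestion. Whether flow-grown fibres respond alike, or survive as well, is unsettled, so use the static recipe as your starting point. Fill the channels with 0.05–0.1 mg/mL DNase I, stop the pump for 30 minutes at 37°C, and rinse gently before equilibrating and hybridising. Leave one channel untreated to check signal gain and strand survival, and send the enzyme through the others first.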